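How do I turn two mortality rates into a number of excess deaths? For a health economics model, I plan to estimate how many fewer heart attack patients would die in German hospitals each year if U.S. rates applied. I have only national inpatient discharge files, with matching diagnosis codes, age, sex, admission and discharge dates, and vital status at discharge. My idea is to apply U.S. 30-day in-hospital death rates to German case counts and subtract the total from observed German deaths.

That would inflate the excess. U.S. inpatient files omit emergency department deaths before admission, about one in eight hospital heart attack deaths, while Germany counts them.

In both countries, remove stays that begin and end on the same date, survivors included. Recalculate U.S. rates by sex and 5-year age group, multiply by the remaining German cases, and subtract the total from the remaining German deaths.

This discards over a quarter of deaths where recording is complete. Report both estimates, labeling the corrected one as excess deaths after the admission date, and don't call either preventable.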